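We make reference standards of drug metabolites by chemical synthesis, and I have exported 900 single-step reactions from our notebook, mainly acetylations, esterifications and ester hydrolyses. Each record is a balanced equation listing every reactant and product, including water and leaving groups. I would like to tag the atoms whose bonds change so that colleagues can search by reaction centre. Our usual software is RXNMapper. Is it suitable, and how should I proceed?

Run RXNMapper on the complete equations, as you normally would, keeping every reactant and by-product in the input. Your records are balanced, which means that each product atom has a real source on the left.

Concern about this mapper arises when a record shows only a substrate and its metabolite. An added oxygen or conjugate then comes from nowhere, and the mapper may borrow an existing substrate atom to fill the position. That is the likely reason it labels such pairs less accurately than maximum common substructure alignment or LocalMapper. Your products happen to be metabolites, but your acetyl donors and water are written down. That ranking should not be carried over to your reactions, and it gives you no reason to change tools.

The work goes as follows.

1. Parse the export, standardise charges and tautomers consistently on both sides, and confirm that no components were lost in conversion.
2. Map each reaction and save the mapping with its confidence score.
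3. List the bonds between mapped atoms on each side. Tag the atoms at both ends of any bond that forms, breaks or changes order, and note changes in hydrogen count or charge.
4. Store those atoms and bond changes as the searchable reaction centre. You want the whole centre, so there is no need to reduce it to the starting atom that a metabolism expert would choose.
5. Review failed and low-confidence mappings, paying ordinary attention to which oxygen ends up where in the ester reactions.
6. Have a chemist check a random sample of n = 1.96²p(1−p)/e² records. With expected accuracy p = 0.9 and margin e = 0.05, that is about 140. Count a record as correct only when its entire centre is right.

If that routine check meets your needs, build the search index from the RXNMapper output.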